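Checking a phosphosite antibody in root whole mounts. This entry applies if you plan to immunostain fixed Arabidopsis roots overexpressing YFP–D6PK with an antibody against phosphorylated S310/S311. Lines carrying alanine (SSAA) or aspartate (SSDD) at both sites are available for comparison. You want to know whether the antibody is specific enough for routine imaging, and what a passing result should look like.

Most people first look for staining where YFP is brightest and for none in the mutants. That would fail a working antibody. Untreated wild type stays unstained at the plasma membrane, while SSDD stains there. Wild type does stain once brefeldin A (BFA) has brought it inside the cell.

1. Give wild type 10 µM BFA for 30 minutes before fixation, alongside a mock treatment. Measure the antibody–YFP correlation, which should rise from moderate to strong.
2. Give d6pk d6pkl1 d6pkl2 seedlings the same treatment. They lack D6PK and relatives sharing the epitope, and should gain no cytosolic signal.
3. Blot wild-type, λ-phosphatase-treated, SSAA and SSDD proteins together. Expect binding to wild type and SSDD, much less after phosphatase, and none to SSAA.

The antibody accepts aspartate in place of phosphate, so SSDD staining demonstrates detection and says nothing about phosphorylation. Its permanent epitope is the likely, though unproven, reason it stains at the membrane.

Pass the antibody if binding depends on phosphate and BFA produces internal staining that follows YFP, with no gain in the knockout.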